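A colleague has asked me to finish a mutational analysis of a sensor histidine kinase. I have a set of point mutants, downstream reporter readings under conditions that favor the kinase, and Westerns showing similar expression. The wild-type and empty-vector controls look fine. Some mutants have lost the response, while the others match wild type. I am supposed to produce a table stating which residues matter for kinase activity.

I should assay autophosphorylation on purified proteins, beginning with the mutants that look normal. Leftover activity can drive a complete reporter response, and neither Westerns nor extra replicates would expose that loss. I'll follow labeling with [γ-32P]ATP in the linear range, subtract background, normalize to protein, and divide each mutant's slope by wild type's. A clearly reduced rate makes the residue important even with normal output. Until I have those rates, the normal-looking rows will say that the mutant controls the reporter and its kinase contribution is undetermined.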